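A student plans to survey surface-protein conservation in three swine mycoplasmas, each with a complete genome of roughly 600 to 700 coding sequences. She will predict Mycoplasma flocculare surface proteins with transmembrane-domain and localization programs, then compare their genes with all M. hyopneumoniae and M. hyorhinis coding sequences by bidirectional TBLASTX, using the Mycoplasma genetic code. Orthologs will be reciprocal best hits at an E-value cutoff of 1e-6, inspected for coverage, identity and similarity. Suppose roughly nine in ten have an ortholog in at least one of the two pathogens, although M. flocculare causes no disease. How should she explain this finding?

Before interpreting the overlap, it is worth asking whether the search could have produced it. An E-value of 1e-6 across several hundred queries predicts far fewer than one chance match. Repetitive or compositionally biased sequences can beat that expectation, particularly when AT-rich genes are translated in all six frames, and paralogous adhesins can be paired incorrectly. But reciprocal best hits, the correct genetic code and inspection of coverage and identity remove much of this. Turning nine in ten into a minority would require nearly half the assignments to be false. A few doubtful pairs are plausible, but an error on that scale is not, especially if the alignments are long and in the annotated frame.

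The comparison is also asymmetric. She starts with predicted surface proteins of M. flocculare and searches all coding sequences of either pathogen. This usefully avoids losing orthologs through inconsistent localization predictions, but it says nothing about genes found only in the pathogens. Pooling the two also raises the percentage, with the close relative M. hyopneumoniae probably supplying most matches. Reporting each species separately will show this, and it doesn't invalidate the overlap.

She should explain the finding as real conservation through common ancestry and a shared way of life. All three have reduced genomes and inhabit the pig respiratory tract, where a commensal needs transporters, lipoproteins and adhesins just as a pathogen does. Having these genes is therefore not sufficient to cause disease. The difference in virulence may lie in a minority of pathogen-specific genes, in altered domains or repeats within shared proteins, in their expression and proteolytic processing, or in metabolism and the host response. Her survey cannot choose among these, but the reverse comparison from each pathogen and a close look at the shared adhesins would identify candidates.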